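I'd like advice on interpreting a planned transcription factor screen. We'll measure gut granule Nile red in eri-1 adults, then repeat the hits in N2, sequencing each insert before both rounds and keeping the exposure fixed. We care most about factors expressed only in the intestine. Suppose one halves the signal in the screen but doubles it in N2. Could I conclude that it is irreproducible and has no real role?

The usual suspect would be a mixed-up clone, but sequencing before both rounds excludes that.

What remains is that your second experiment uses an animal with a different sensitivity to silencing, so it isn't a replicate of the first. Responses need not scale smoothly with the strength of a perturbation. Losing some of a product may do the opposite of losing nearly all, and reaching extra tissues may bring in an opposing function.

In your case, severe depletion in eri-1 might impair the gut and reduce uptake, while partial depletion in N2 raises it. You would be rejecting a gene with a large effect in normal animals.

An enhanced strain can't be read as a magnified wild type. Although many hits weaken in this assay, a few reverse strongly, and intestinal genes are not exempt. The mechanism hasn't been established, and batch effects or eri-1 physiology could contribute.

Repeat the two strains side by side at matched stages, each against its own empty vector. If their confidence intervals again lie on opposite sides of zero, record a reversal. Look through the images for arrest, small size or gut damage. Next, feed eri-1 a series of dilutions of the clone in empty-vector bacteria. If the signal climbs above control, depth is the likely explanation. If not, compare gut-restricted and neuronal knockdown. Check a mutant or tissue-specific rescue before saying whether the factor promotes or limits uptake.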